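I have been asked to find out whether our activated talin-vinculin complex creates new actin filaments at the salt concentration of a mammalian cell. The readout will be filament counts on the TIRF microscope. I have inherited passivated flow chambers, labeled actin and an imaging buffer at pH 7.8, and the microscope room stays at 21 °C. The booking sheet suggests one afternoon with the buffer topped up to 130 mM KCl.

A nearly empty field would tell me little. Extra KCl screens electrostatic binding, and in a cool, alkaline chamber it can erase nucleation that would be strong at 100 mM KCl, body temperature and neutral pH. I need to move all three settings at once.

I will make the imaging buffer with 100 mM KCl and MOPS adjusted to pH 7.0 at 37 °C. An oil objective draws heat from the coverslip, so I will heat both objective and stage, prewarm the solutions and measure the temperature in a spare chamber.

Actin will assemble faster unaided, so I must first find a concentration that leaves filaments countable. Then I can compare counts per area at a fixed time for actin alone, talin, vinculin and the pair.

I also need matching chambers at 25 mM KCl, pH 7.8 and 20 °C, where a working complex should clearly raise the count. Failure in both settings would point to the preparation or its activation.

If the warm chambers are positive, I will step toward 150 mM, since activity beyond 100 mM is unestablished, and test profilin before saying anything about cells.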